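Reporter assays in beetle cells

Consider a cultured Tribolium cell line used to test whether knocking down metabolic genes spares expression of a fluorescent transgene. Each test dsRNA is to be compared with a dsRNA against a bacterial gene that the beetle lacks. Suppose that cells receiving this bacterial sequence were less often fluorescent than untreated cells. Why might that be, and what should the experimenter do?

A dsRNA with no intended target can still reduce reporter expression. This is established for cultured Drosophila cells at about 100 nM, with inducible EGFP scored as percent positive. Its extent in beetle cells is unknown, but the consequence of a low control is the same: any knockdown that equals it is equally far below untreated cells.

The cause is unsettled. A short stretch of sequence might silence a single host gene, or the cells might be responding to the dose or the stress of treatment.

To choose a response, culture untreated cells, buffer-treated cells, the original control and an identically made, unrelated dsRNA on one plate. The latter should lack predicted 19-nucleotide matches to beetle transcripts. Hold the working dose and any induction constant, and measure the positive fraction and cellular intensity in three independent experiments.

When both dsRNAs depress the signal similarly, retain a dose-matched reference and try less RNA. When buffer does so too, examine handling. When only the original is low, the practical response, tried but never directly compared with keeping it, is replacement. Adopt the unrelated dsRNA and repeat the reporter and phenotype measurements for all accepted knockdowns.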